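Calibrate Raman measurements of droplet order with phospholipids

When you estimate lipid chain order from the C–D Raman band of cells fed palmitate-d31, the obvious standards are mixtures of that same acid with oleic acid. Their spectra change with mixing ratio, so they look like a working calibration. Yet they fail to reproduce the lipid droplets of palmitate-loaded cells, and adjusting the ratio does not rescue them. You end up fitting those droplets to the wrong band shape. This happens in fixed HeLa cells, and any experiment that reads chain order after saturated fat loading should put you on alert.

Chain disorder broadens the peak near 2100 cm⁻¹ and shifts it to higher wavenumber. After about 50–60 µM palmitate, droplets have a narrow, low-wavenumber band, the mark of ordered chains, while the remaining cytoplasm changes little. The free acids possibly miss this shape because they mix incompletely. Alternatively, they may pack differently from esterified chains.

Use mixtures of unlabeled dioleoylphosphatidylcholine (DOPC) and dipalmitoylphosphatidylcholine-d62 (DPPC-d62) instead, even though droplets mostly contain neutral lipid. DOPC/DPPC-d62 ratios from 0 to 8 cover nearly the whole cellular range. Palmitate-loaded droplets resemble almost pure DPPC-d62, while droplets in cells given palmitate plus arachidonate resemble the DOPC-rich end. Deuterated lysophosphatidylcholine with oleic acid also matches cells, but changes more steeply with ratio.

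One workable calibration uses dried spots at ratio steps of 0.5, measured at about ten positions each. Normalize over 2000–2300 cm⁻¹, interpolate between ratios, and fit each cell spectrum as reference plus background and a linear baseline. Read the fitted ratio as an index of order rather than droplet composition.

The most ordered droplets peak at a slightly lower wavenumber than even pure DPPC-d62. If you need to resolve them, adding cholesterol or triglyceride to the references is the first thing to try, though it may not extend the range.

The match is not assured in live cells, at 37 °C or in other cell types, so check at your own imaging temperature and fixation state. Overlay droplet spectra from your most saturated and most unsaturated treatments on dried DOPC/DPPC-d62 and oleic/palmitic-d31 spots at ratios of 0, 1, 2, 4 and 8, measuring several positions each. Look for agreement between positions and a close match to both extremes, allowing for the slight shortfall at the ordered end.

Start with DOPC/DPPC-d62, build the full calibration once the overlay supports it, and report droplets beyond its ends as out of range.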